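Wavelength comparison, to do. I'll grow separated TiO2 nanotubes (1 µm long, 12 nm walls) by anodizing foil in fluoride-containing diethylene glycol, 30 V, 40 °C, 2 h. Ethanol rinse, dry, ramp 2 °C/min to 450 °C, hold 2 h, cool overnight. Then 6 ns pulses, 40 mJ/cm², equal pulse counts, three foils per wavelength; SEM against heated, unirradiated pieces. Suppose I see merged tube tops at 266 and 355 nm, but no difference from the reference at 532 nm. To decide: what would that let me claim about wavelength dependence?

Could the furnace itself merge 12 nm walls? At 450 °C, these tubes normally crystallize to anatase and keep their shape; collapse generally needs substantially higher temperatures. My references share that heating anyway, so differences from them belong to the laser.

Anatase has a band gap of about 3.2 eV. Photons at 266 nm (4.7 eV) and 355 nm (3.5 eV) exceed it and can heat the tops strongly, whereas 532 nm photons (2.3 eV) are weakly absorbed.

I could claim that, at 40 mJ/cm² with 6 ns pulses and this pulse count, tube-top merging depends on wavelength: both UV wavelengths cause it, while 532 nm produces no SEM-visible change, consistent with band-gap absorption driving local melting.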